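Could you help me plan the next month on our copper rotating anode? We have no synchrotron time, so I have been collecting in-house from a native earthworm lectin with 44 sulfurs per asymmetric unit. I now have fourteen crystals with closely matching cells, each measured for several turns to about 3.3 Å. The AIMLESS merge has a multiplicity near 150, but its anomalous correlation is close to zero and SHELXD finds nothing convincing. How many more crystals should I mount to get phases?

Remerge all fourteen in phenix.scale_and_merge before mounting anything. Supply consistently indexed, unmerged intensities and keep Friedel mates apart. With copper radiation, sulfur changes the amplitudes by only about 1%. Conventional scaling can leave systematic errors of that size, and further exposure need not average them away. Phenix scales locally in reciprocal space and weights each data set to protect the anomalous differences, which can make an apparently empty data set solvable.

Next, compare both merges in SHELXC. The evidence for this advantage comes from a single protein and does not cover XSCALE, so your own comparison matters. A half-set anomalous correlation of roughly 0.6 or more overall would be encouraging.

Then truncate where d″/σ drops to about 1.3–1.4 and allow SHELXD up to 10,000 trials. Look for a detached group on the CCall versus CCweak plot, and test it by density modification.

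Return to the generator only if the signal stays weak. In that case, collect long, low-dose sweeps from good crystals, working toward a multiplicity of several hundred and I/σ comfortably beyond 100.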